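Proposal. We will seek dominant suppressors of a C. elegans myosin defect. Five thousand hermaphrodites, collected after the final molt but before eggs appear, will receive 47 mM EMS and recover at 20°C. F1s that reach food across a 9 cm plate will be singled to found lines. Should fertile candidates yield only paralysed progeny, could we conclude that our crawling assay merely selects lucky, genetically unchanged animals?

Review. The exposure comes at the very end of one generation, and selection acts on the bodies of the next. Because a damaged base may go through several replications before mispairing, the resulting mutation can be confined to some of the offspring's cell lineages.

Your parents are adults, eggs or no eggs. Expect most of their selected F1s not to transmit, probably because they are mosaics with suppressed muscle and an unchanged germline. You could end up discarding a sound assay, along with a target that is perfectly suppressible.

Please move the EMS treatment to L2, as is advisable whenever dominants are picked in the F1. L1 to L3 is acceptable. Synchronise by hatching bleached eggs without food. Wild type reaches L2 about 16–24 hours after feeding at 20°C, but your mutant may lag, so watch a pilot plate for the pause in pumping that marks the first molt. Then report the fraction of fertile candidates that give suppressed F2s. If it is low, try an earlier treatment before blaming the assay.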